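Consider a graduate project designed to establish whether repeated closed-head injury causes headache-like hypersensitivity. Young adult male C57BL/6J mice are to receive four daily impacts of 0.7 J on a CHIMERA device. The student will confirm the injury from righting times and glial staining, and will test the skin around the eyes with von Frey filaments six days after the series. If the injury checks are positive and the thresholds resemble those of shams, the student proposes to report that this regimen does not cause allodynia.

Such a report could blame the regimen for an outcome decided by a few millimeters of aim. In these mice, impacts over bregma reduce periorbital thresholds by roughly 0.8 g, whereas impacts of equal energy about 5 mm farther forward leave them close to sham values. Neither injury check guards against this mistake. Righting is delayed by nearly a minute at both sites, and glial markers increase at both, although more strongly at bregma.

The contact point must therefore be controlled as carefully as the energy. The procedure has five steps.

1. Assign mice at random to impact and sham groups, and give both the same isoflurane anesthesia.

2. Fix the head by external landmarks so that the piston strikes the midline directly over bregma.

3. Verify where contact occurs, for example by inking the piston and examining the mark it leaves. Correct any offset before continuing.

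4. Deliver one 0.7 J impact daily for four days, recording righting time as the measure of loss of consciousness.

5. Six days after the fourth impact, measure periorbital thresholds without knowledge of group, and compare impacted mice with shams.

Grimace scores around day five and Egr1 mRNA in the trigeminal ganglion around day seven both rise after bregma impacts and can serve as supporting measurements. The ganglion marker indicates injury, however, and is not a test of pain.

The reason for the site difference is unsettled. Bregma impacts may damage trigeminal endings near sutures and vessels, or they may move the head in a way that causes a more severe brain injury than righting time can reveal. The procedure works in either case.

When delayed righting accompanies normal thresholds, placement is the first thing to examine, ahead of the energy or the assay. The student should draw a conclusion about allodynia only from thresholds measured after verified bregma impacts.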